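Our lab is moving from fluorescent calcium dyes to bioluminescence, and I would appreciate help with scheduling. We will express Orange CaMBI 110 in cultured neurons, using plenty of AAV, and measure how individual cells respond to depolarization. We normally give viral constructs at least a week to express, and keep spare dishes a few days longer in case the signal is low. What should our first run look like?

Build the run around day 4 after transduction. Given your usual week, overexpressed Orange CaMBI 110 is likely to gather into puncta. Such neurons look well labeled, yet produce little luminescence and no stimulus response, so older spare dishes will not rescue you.

1. Transduce batches on successive days, giving each backup session a day 4 culture.
2. Starting on day 3, score the punctate fraction daily by high-magnification fluorescence. Aggregation can be widespread by day 5, but that timing is only loosely established, so trust your scores.
3. Proceed as soon as labeling is diffuse and a sister dish measurably brightens in about 30 mM potassium.
4. If the signal is low, examine the fluorescence. Allow another day only for faint, diffuse cells. Replace punctate cultures, then image sooner or reduce the virus.
5. Collect light efficiently with 100 µM furimazine, a high-aperture 40× lens, 2×2 binning, 2-second frames and no emission filter.
6. Reject punctate neurons on appearance before analyzing responses, and state what proportion you rejected.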